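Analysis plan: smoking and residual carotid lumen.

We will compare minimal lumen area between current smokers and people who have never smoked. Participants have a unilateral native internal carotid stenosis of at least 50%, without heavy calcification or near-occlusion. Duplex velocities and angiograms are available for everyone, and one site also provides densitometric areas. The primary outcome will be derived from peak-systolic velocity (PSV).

A direct velocity comparison would make whichever group has longer lesions look too tight, because from about 7 mm, longer stenoses show faster jets at equal area. We will therefore measure total lesion length L in millimetres and estimate area in mm² as A = 0.31 × L/(PSV − 2.02), requiring PSV comfortably above 2.02 m/s. Shorter lesions will be flagged. Because support for this relation is mixed, we will refit PSV against L/A using densitometric areas, then check in held-out participants that it improves on velocity alone and removes length-related error.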